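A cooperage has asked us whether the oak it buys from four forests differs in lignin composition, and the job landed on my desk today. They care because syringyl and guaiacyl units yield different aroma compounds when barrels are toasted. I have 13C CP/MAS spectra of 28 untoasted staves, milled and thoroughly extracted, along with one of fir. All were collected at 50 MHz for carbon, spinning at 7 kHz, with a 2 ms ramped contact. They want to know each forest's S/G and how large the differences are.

The size of the differences matters here, which rules out using the fir as a G template. Matching it at 148 ppm and subtracting would leave the forests in roughly the right order, but with S/G about halved and the gaps narrowed. The likely culprit is softwood's own 153 ppm shoulder, which takes genuine S intensity away with it. So I should fit the oak spectra directly, under tight constraints.

First I need a model. It gets one peak at 153 ppm for S carbons 3 and 5, two at 148.5 and 146.5 ppm for G carbons 3 and 4, and whatever adjacent signals reach into the window. The lines begin as pseudo-Voigts, 90% Gaussian and 10% Lorentzian. If I can get two-dimensional carbon correlation data on 13C-enriched wood, those will supply positions and widths. Failing that, widths from the fir and the most S-rich stave are a sensible, though untested, fallback.

Next I tune the model on one typical stave, allowing about 0.1 ppm of movement and small adjustments to widths and shapes. Then comes the essential part: I freeze all of those, and only amplitudes vary across the staves. The areas give S/G = A(153) / [A(148.5) + A(146.5)], with two carbons on each side of the ratio.

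I run that whole sequence about seven times with fresh starting values, stepping from 90% to 10% Gaussian, and record each stave's mean and standard deviation before comparing forests. Scatter of around 0.1–0.2 tells me only how sensitive the fit is.

How far can I trust it? At these settings, S and G should cross-polarize about equally. But the support comes from poplar, and not every lab finds the same, so oak needs checking. I will look at residuals at both extremes and get HSQC on several staves, remembering that it too is semi-quantitative. Thioacidolysis would be a poor yardstick because it samples only ether-linked units.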